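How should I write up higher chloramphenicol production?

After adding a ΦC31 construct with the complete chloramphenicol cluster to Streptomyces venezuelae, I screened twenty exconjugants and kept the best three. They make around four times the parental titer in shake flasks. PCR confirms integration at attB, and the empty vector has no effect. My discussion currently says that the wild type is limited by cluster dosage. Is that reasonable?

Your data support this wording: "The integrated cluster raised titer, and the vector alone did not. Copy number, the new chromosomal context, or both could be responsible."

The missing strain has a cluster at attB and none at the native locus. Relocation alone can give anything from no gain to roughly fivefold, sometimes equaling two copies, so your increase needn't come from dosage. That said, the case for position effects in native producers is narrow, and results vary among labs. You have to check your background, as follows.

1. Knock out the native cluster and verify that chloramphenicol is no longer made. Match the deletion to your insert as fully as possible, since any shared regulatory or resistance genes left behind become duplicates.
2. Conjugate one construct into both knockout and parent. It should come from that parent or be sequenced to rule out differences.
3. Count and locate the copies, for example with pulsed-field gels, Southern blotting and junction sequencing. Your attB PCR misses secondary insertions, which picking the top three could have favored.
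4. Ferment several independent clones per genotype, chosen without regard to yield, with the parent and empty vector. Plot them all.
5. Compare the relocated titer R with the empty-vector titer E and two-copy titer D. This is the decisive step. R − E estimates the relocation effect, and D − R estimates what the native copy adds. R ≈ E with a higher D favors dosage. R ≈ D says relocation is sufficient, though both could be hitting a precursor ceiling. An R between them suggests a mixture.
6. Measure biosynthetic, regulatory and resistance transcripts at several times. Don't substitute this for the new strain, because both causes can increase expression.

If you only needed more product, you could skip this, but a claim about dosage requires the comparison.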